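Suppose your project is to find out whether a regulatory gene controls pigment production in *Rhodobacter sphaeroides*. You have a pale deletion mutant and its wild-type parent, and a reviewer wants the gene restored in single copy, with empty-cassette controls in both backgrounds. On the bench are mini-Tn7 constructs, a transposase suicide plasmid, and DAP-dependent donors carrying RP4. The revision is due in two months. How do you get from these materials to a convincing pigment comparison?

Most people would mix the recipient with the two donors and wait for colonies. The flaw is that in wild-type *R. sphaeroides* this can produce none, and you should not expect more from its mutant. You would have no strains to compare, and might even blame your gene for being toxic.

So put a fourth strain in the very first mating, a DAP auxotroph carrying an RP4 helper such as pEVS104. Yes, the donors already have transfer genes. The helper improves recovery anyway, and we cannot yet explain it.

That same week, begin moving a pBBR1 plasmid that constitutively expresses tnsABCD into both backgrounds. Transposase made briefly from a suicide plasmid is probably limiting, and a recipient that already contains it yields substantially more integrants. This takes an extra round of construction, which is why you start now. Grow those recipients under plasmid selection, then mate in the transposon.

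For the four-strain cross, wash the cultures and set them to OD600 3. Take 1 mL of recipient, 200 µL of transposase donor, 400 µL of transposon donor and 400 µL of helper. Spin at 4,000 × g, spot on DAP agar without antibiotics, and incubate at 30°C. The recipe is borrowed from *Novosphingobium*, so run several spots and try overnight as well as four hours.

Resuspend in 1 mL and spread dilutions, then the concentrated rest, on selective Sistrom's medium lacking DAP. Count recipients without antibiotic too. Resistant CFU over total recipient CFU gives your frequency. The published support is modest, so let that number guide your scale.

Where you used the transposase plasmid, grow integrants for a day without selection and patch twenty. Roughly a third should have lost its marker. Check junctions by PCR and confirm expression, avoiding the reportedly inactive lac promoter. Finally, compare growth in your assay medium, since insertion may carry a small cost. Now you can interpret the pigment measurements against the empty-cassette controls.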